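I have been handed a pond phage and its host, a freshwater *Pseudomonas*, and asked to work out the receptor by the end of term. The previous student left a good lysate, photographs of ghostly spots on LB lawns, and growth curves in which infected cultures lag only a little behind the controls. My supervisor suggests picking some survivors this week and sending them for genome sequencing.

What would a survivor mean here? Most of the parent survives already, so I would probably be sequencing wild type. Cells growing in LB may expose very little of whatever this phage binds.

My first job is therefore to get the parent to clear. I'll run LB beside MOPS with 20 mM acetate, calcium and iron, starting at 10⁵ CFU/mL, with and without an equal number of phage. After 24 hours of readings, I'll divide infected curve area by control area. I want a small ratio and wells I can see through. I must use exponential cells, because an overnight culture could have a different surface.

Whichever medium works stays for precultures, selection, three rounds of streaking and retesting. If I slipped back to LB, the parent itself would look resistant. Adsorption and complementation tests belong in that medium too.

I shouldn't assume acetate will win. The idea rests on a couple of related phages, and other groups' experience is mixed. I'll check the curves before booking any sequencing.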